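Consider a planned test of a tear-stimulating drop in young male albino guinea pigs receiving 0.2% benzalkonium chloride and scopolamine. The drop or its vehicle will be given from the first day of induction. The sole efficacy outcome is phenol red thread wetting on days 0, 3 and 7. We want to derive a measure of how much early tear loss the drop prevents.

Thread wetting reflects the tear fluid available during a fixed sampling time. Its fall from day 0 combines the effect of induction, any protection from the drop, and ordinary drift.

Had the outcome been pain, the baseline would belong on day 21, because this regimen leaves corneas nearly numb around day 10 before making them hypersensitive. Here the outcome is early tear loss, which does not depend on that later hypersensitivity. One week is the right window.

For each animal, average the two eyes and calculate L = day 0 wetting minus day 7 wetting. Random allocation gives both groups the same expected induction effect and drift. Subtracting cancels these, so the loss prevented is P = mean L with vehicle minus mean L with drug. Day 3 is handled in the same way.

Use a masked examiner, a fixed sampling time and a consistent delay after drops, so that instilled liquid is not counted as tears. Arrange veterinary monitoring and humane endpoints for the corneal injury. Keep the day 0 baseline, finish on day 7, and report P with its confidence interval.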